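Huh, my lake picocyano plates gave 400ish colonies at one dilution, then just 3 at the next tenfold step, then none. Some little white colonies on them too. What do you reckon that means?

You'd expect about 40 and then 4, so I reckon your picocyanos survive poorly when they're sparse, provided the drop repeats. I'd consider these causes, in order:

1. They need neighbours to remove peroxide or other inhibitors in the agar. The white colonies are probably heterotrophic bacteria, which may be helping, and you dilute them out too. Try pour plates of 0.3 to 0.4% low-melting agarose, autoclaved separately from the salts, with 1 mM sodium pyruvate or thiosulfate.
2. The dilution slipped, through poor mixing or a pipetting error. Make a fresh series, mixing well and changing tips at each step.
3. The sparse plates are just slower. Keep them humid in dim light for another three weeks and look for pinpoint colonies under a dissecting scope.

To tell these apart, plate threefold dilutions in triplicate on your usual medium, both plain and spread with filter-sterilised catalase. Streak a white colony across one side of a few extra plates. Proportional counts on plain plates suggest a dilution slip, rescue by catalase points to peroxide, and growth clustered by the streak means you have a helper.

Meanwhile, don't calculate abundance from these counts. If you want isolates, pick well-separated coloured colonies now into 1 to 2 mL of medium, and clean them up once they're growing strongly.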